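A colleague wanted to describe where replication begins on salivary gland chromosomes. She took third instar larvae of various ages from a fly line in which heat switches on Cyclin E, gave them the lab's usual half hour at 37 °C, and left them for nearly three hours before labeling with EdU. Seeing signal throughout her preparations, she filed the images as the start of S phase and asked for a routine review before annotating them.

These images cannot be assumed to show initiation. EdU marks any replicating nucleus, however long ago it began. Following 37 °C, entry is slow and spread out, so a fully labeled gland contains a range of stages. Uneven recovery from blocked transcription is the suspected reason, although that is unproven. Her younger larvae also contribute S phases from their own endocycles.

She should repeat the experiment at 35 °C, still for 30 minutes, using only animals just short of pupation. She can then expect nuclei to enter within some 20 minutes of each other. After 70–90 minutes of recovery at room temperature, she should dissect, soak the glands in 4 µM EdU in PBS for 7–10 minutes, and fix without delay.

Her line may run faster or slower, so she should also examine glands every ten minutes from minute 60 to minute 100, with equally mature unshocked controls. The right moment is the earliest one when almost every nucleus shows an early pattern, with puffs and decondensed regions labeled and compact bands still empty.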